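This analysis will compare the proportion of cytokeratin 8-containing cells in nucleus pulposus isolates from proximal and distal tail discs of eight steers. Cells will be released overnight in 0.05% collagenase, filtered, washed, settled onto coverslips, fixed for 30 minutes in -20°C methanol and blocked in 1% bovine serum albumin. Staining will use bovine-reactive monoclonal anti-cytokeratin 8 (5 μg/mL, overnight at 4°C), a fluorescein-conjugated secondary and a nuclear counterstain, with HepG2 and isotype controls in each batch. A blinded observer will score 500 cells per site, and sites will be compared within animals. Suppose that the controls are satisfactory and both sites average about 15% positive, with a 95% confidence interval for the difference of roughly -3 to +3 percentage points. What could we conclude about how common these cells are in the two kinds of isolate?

Cytokeratin 8 filaments are cytoplasmic, so a cell can score positive only if antibody gets inside it. Incomplete permeabilization would therefore lower the measured proportion. For that to matter, an appreciable share of cells would have to remain sealed after 30 minutes in cold methanol. This is very unlikely, because methanol extracts membrane lipids within minutes and is a standard fixative for keratin staining. These are also washed cells released from their matrix and exposed on coverslips, with an overnight antibody incubation. The satisfactory HepG2 control confirms that the procedure reveals intracellular keratin, and both sites receive identical treatment. No additional permeabilization step or correction is needed.

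We will therefore conclude that cytokeratin 8-containing cells form a minority of similar size in proximal and distal isolates, at about 15%, or roughly one cell in seven. That corresponds to about 75 positive cells per 500 scored, with the isotype controls arguing against nonspecific staining as their source.

The paired confidence interval makes this an informative finding of similarity. An average difference greater than about 3 percentage points in either direction, roughly a fifth of the observed proportion, is poorly compatible with the data, although a smaller difference remains possible. We will report both site means, the paired values for the eight steers and the interval, and state that the two kinds of isolate contain these cells at comparable frequencies within that margin.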